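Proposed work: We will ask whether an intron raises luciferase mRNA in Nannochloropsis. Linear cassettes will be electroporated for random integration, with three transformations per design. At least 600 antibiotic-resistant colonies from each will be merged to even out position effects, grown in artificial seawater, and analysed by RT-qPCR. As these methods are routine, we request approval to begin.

Review: Merging evens out variation, but it also blends responders with an uncounted number of blanks. If blanks dominate, real differences can disappear beneath assay background, and a larger blend has just the same proportions.

Here the blanks would be resistant clones that don't express luciferase, and all three replicates could agree on a false negative. Chlamydomonas pools can lose mRNA differences, probably in this way. That warning has narrow support, with mixed results elsewhere, and may not extend to Nannochloropsis.

Please find out by adding a reporter screen before extraction. Start with 160 random colonies per design, and record the proportion above parental background. If it is low, retest the strongest five per design and extract them separately. Should either design yield fewer than five positives, enlarge both screens equally. Present the mRNA ratio as applying to the best expressers, with the proportions alongside.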